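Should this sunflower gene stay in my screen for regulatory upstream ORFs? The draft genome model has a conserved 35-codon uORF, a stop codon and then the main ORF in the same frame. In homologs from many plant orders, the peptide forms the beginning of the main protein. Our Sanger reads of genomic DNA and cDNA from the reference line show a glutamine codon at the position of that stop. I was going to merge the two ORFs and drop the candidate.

Real regulatory uORFs can be joined to the main ORF in around a quarter of homologous transcripts, because their genes also make fused splice variants. Distant fusions alone are therefore a poor reason to drop a candidate. When a separate uORF really exists in some transcripts, you would calculate the fused share and compare it with that of known regulators.

Your sequencing removes that concern. The only thing separating these two ORFs is a stop codon, and it is absent from both the DNA and the RNA of the very line used for the assembly. The draft contains a base error, and the actual transcript has one continuous coding sequence. There is no separate uORF here for a fusion ratio to rescue.

Go ahead with the merge. Correct the base, translate from the upstream start, and confirm that the full product aligns with the homologous proteins through the former junction. Remove the candidate from the screen, record it as an N-terminal segment, and send the traces to whoever maintains the annotation.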